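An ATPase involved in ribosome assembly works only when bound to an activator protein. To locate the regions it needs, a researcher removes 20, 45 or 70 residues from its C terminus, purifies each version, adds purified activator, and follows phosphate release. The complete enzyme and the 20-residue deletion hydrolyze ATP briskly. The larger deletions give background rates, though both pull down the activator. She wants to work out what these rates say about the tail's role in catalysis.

Start with a simple model of the rate at fixed substrate concentration:

v/E = f × b × k.

Here E is total enzyme, f is the fraction in working condition, b is the fraction of those molecules bound to activator, and k is the rate per working complex. The question concerns k, but f near zero also gives no activity.

If the activator covers an aggregation-prone surface, f depends on when it arrives. Complete enzyme may recover from being made alone because its tail recruits the activator, while a deletion may need protection from synthesis onward. The full-length control thus says nothing about a deletion's f. Nor does a pull-down, since inactive protein can bind. The procedure follows from these terms.

1. To protect f, co-express every construct, including full length, with activator. This is the decisive step.
2. Capture through an N-terminal enzyme tag, gel filter, and discard aggregates. Resolve different stoichiometries by ion exchange, checking masses by light scattering if available.
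3. To fix E, quantify both proteins on a calibrated gel and match enzyme concentrations.
4. To bring b near one, add activator until the rate plateaus.
5. To exclude contaminating ATPases, assay activator alone and a co-expressed catalytically dead mutant.
6. Assay separately purified enzymes with and without saturating activator.
7. For each route, calculate R = (v/E of deletion)/(v/E of full length), and measure substrate kinetics for active constructs.

Substantial R by both routes means the region is dispensable in vitro, though cells may need it. Substantial R only after co-expression means catalysis survives and the region probably aids assembly or recovery. Negligible R by both suggests a real requirement, provided unaggregated complex formed. If no activator co-purifies, suspect binding or folding.

The aggregation mechanism is inferred from little evidence. Test it by following light scattering while slowly heating enzyme with zero to two equivalents of activator. Activator should delay aggregation, and an unrelated protein should not.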